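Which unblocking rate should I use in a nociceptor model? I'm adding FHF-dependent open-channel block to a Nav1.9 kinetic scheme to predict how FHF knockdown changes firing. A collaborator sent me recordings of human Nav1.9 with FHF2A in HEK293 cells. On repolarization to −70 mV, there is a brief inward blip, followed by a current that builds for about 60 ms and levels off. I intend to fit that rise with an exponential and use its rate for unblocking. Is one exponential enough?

That rise is the wrong target, however many exponentials you use. Nav1.9 produces it without any FHF, so your simulated knockdown would remove a current that real channels retain. The FHF-dependent resurgence is inside your blip, just behind the tail. At −70 mV and room temperature, expect it to crest near 2 ms and fade with a time constant of roughly 8 ms.

Ask for matching FHF-free recordings and superimpose the normalized sweeps. Choose a fixed early interval between the decay of the control tail and the onset of the slow rise. Your amplitude target is 100 × (leak-subtracted inward peak in that interval)/(transient peak near −30 mV). Fit the blocking scheme to this value and the hump's time course, measuring simulated sweeps identically. Don't subtract the plateau, since it mostly develops afterward and would shrink your target.

The plateau probably reflects channels recovering from inactivation and reopening, although that is inferred from voltage dependence. Before modeling it that way, check whether it follows activation(V) × availability(V) × (V − Erev), using curves from the FHF2A cells.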